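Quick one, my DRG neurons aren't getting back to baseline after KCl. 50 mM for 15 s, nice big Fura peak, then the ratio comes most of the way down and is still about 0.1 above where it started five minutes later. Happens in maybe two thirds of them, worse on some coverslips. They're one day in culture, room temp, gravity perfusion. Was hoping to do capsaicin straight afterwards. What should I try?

This is most likely normal handling of a large calcium load. DRG mitochondria take up calcium during a strong depolarisation and release it slowly, producing a plateau that can last many minutes, especially at room temperature. I'd first cut the stimulus to 25 to 30 mM KCl for about five seconds, or the shortest pulse your perfusion delivers reliably. Warming to 32 to 35 °C also speeds clearance, though it changes TRPV1 responses, so keep it consistent.

Better still for your experiment, give capsaicin first and KCl last. KCl identifies the viable neurons just as well at the end, and its tail no longer matters. Try 100 to 300 nM capsaicin for 10 to 15 seconds, or 1 µM to catch nearly all the positive cells, then wash for at least five minutes. Capsaicin responses can linger too, so count cells that respond to either stimulus as viable.

The variation between coverslips makes slow washout the next suspect. Run some dye through the KCl line and check that it clears within about ten seconds and that the closed valve doesn't dribble. Aim for around 2 mL/min with a shallow bath and the inlet near the field. If the cells nearest the inlet recover best, exchange is probably the problem.

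If washout is quick, consider excess Fura-2, which buffers calcium and stretches recovery. Try 1 to 2 µM for 30 minutes, followed by 20 minutes to de-esterify, and see whether the brightest cells were the slowest. Neurons that start high, keep climbing or bleb are probably damaged, so exclude them, and try gentler trituration if there are many.

If healthy, unresponsive cells creep up too, part of the offset may be drift from unequal fading at 340 and 380 nm. Correct that by extrapolating an exponential fitted only to the pre-KCl baseline, since including the tail would remove real calcium signal.

If KCl has to come first, wait eight to ten minutes and measure capsaicin from the 30 seconds just before it. A stable offset of 0.1 is fine for scoring responders, but I'd want fuller recovery for comparing amplitudes, since raised calcium promotes TRPV1 desensitisation.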